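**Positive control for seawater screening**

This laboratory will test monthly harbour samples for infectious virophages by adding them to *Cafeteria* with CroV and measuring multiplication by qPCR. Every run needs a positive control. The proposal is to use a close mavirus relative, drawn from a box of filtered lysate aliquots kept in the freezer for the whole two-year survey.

Free mavirus-like particles are noninfectious once frozen and thawed, so the control must be banked inside cells.

1. Grow a host lacking CroV-inducible virophages with fresh, CroV-free filtrate for a week, to allow integration.
2. Clone the cells and freeze qPCR-positive clones, which carry the virophage genome.
3. Infect thawed cells with CroV to release virophage. Filter, then amplify once in unmodified host with CroV, as yields are usually low.
4. Confirm CroV-dependent multiplication before abandoning live stocks.

Supply each month's control from these clones.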